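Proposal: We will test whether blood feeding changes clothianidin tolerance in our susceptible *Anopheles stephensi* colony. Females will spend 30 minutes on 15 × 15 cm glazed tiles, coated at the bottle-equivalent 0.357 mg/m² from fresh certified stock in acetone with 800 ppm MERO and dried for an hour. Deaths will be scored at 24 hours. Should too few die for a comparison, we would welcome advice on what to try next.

Review: Degraded insecticide would be the usual suspect, but fresh certified stock makes that unlikely. My concern is that a dose established in one apparatus is being borrowed for another, although it works only with an additive's help. Matching the amount per area matches what is laid down, and such a mixture may still act very differently in its new setting.

Here the additive is MERO and the new setting is the tile. Insecticides applied in plain acetone transfer from bottles roughly by area, whereas those needing MERO can be about 10 to 200 times less potent, for unknown reasons. At the proposed dose, nearly all females will survive, fed or unfed, hiding any effect of the meal. Doubling the dose will not rescue the comparison.

The authors should settle the MERO level first, because clothianidin responds to it far more strongly on tiles than in bottles. Start at 2000 ppm, and confirm that both fed and unfed females tolerate MERO alone. Then test fivefold clothianidin dilutions from 500 to about 0.006 mg/m², spreading 1.125 ml per tile. An LC50 near 1 mg/m² is a rough guide only. Add doses around the transition, repeat on independently coated batches, and compare feeding states across that range with MERO, volume and timings unchanged.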